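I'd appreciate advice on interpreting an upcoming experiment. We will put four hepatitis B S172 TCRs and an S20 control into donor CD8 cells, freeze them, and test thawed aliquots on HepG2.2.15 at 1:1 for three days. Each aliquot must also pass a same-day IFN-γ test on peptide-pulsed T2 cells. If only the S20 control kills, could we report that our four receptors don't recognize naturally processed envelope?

Freezing damage would be most people's first thought, but your same-day peptide test will show that the thawed cells can respond.

The weaker link is the step from one target to natural processing in general. Recognition has a threshold, and the amount of any epitope on display depends on how much protein a cell makes and how it handles it. A receptor can fall short on one cell and succeed on another.

Your T2 cells receive their peptide ready-made, and the S20 control says nothing about S172 display, so you could be reporting four false negatives. Indeed, an S172 TCR can miss HepG2.2.15 and still kill both higher-envelope HepG2-SML and infected HLA-A2-expressing HepaRG. Limited antigen and modest avidity may account for this, with a possible contribution from cell background, but the evidence is slender.

You could report only that they don't kill HepG2.2.15 under these conditions, which is no reason to abandon them. To say more, build different antigen levels and backgrounds into this first experiment. Run HepG2-SML alongside, and transiently transfect full-length, epitope-matched S into HeLa stably expressing HLA-A2. Include antigen-negative HepG2 and HLA-A2 HeLa, titrate TCR-positive cells down to 1:50, and measure both viability and IFN-γ. Call a receptor a nonrecognizer only when it fails where another S172 TCR responds specifically. If all four fail everywhere despite good peptide sensitivity, try higher expression and another background before judging them.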